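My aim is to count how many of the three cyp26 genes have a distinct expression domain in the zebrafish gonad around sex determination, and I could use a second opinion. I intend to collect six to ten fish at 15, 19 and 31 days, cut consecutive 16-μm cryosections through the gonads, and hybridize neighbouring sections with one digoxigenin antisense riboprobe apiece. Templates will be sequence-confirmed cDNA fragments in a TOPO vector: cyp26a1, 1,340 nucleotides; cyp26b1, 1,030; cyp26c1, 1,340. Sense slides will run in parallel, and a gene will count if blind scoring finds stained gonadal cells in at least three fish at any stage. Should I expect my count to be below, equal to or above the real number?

Your sense slides share the tissue's endogenous enzyme activity and general stickiness, so they should expose most false staining. They differ from the antisense slides in sequence, though, so they cannot reveal a failed probe or binding to a paralogue.

A failed cyp26c1 probe, for example, would look just like a silent gene. But yours is sequence-confirmed, as long as the cyp26a1 probe, and applied to neighbouring sections, so I see no reason for it to label or penetrate much worse. It would have to lose nearly all visible signal to change a yes-or-no score. Staining embryonic hindbrain with the same batch would make a gonadal negative convincing.

Cross-hybridization could raise the count, but it requires long, closely matching stretches. These anciently diverged paralogues should be readily separated by normal stringent washes.

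Sampling is the other way to lose a gene. If expression occurred in only one sex at only one stage, six fish at an even sex ratio would include fewer than three of that sex roughly a third of the time, compared with about 5% for ten. That requires quite a restricted pattern, and accepting any stage protects you against most others, but I would take ten at 31 days.

I would expect your count to equal the real number of genes with a distinct gonadal domain at these ages. Trace expression might escape detection, but that is different from the localized domains you are counting.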